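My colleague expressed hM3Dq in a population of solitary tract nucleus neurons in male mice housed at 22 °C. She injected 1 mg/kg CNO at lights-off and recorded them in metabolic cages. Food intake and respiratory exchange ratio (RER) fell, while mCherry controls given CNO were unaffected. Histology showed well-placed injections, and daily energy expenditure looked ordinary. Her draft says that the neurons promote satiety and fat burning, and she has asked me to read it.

The detail that stands out is the single dose of 1 mg/kg, with no body temperature recorded. Although customary, it can activate brainstem neurons so strongly that mice slide towards torpor, especially below thermoneutrality. Intake and RER then fall partly because the whole animal has slowed down. Good histology and clean mCherry controls would look just the same in that event.

She should first replot expenditure hourly, since a dip of a couple of hours can vanish in a daily mean. With gases in ml/h, expenditure is (3.941 × VO2 + 1.106 × VCO2)/1000 kcal/h. Alongside RER, which is VCO2/VO2, she should plot fat oxidation as 1.67 × (VO2 − VCO2) mg/h, because RER reflects only fat's share.

The essential new experiment is a dose series. After three days of settling in and three of baseline at a recorded room temperature, she should give vehicle and 0.03, 0.1, 0.3 and 1 mg/kg, following gas exchange throughout and taking body temperature beforehand and 2 and 24 hours later. Her claims belong at the lowest dose that reduces feeding while leaving expenditure and temperature intact. That may be about 0.03 mg/kg, though evidence for this figure is narrow and her own series must decide. Higher doses should be presented separately, and effects that never separate should be presented together.

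At the chosen dose, she should take food away an hour before daytime dosing and see whether RER drops beyond the vehicle plateau, remembering that delayed gastric emptying could contribute. The word "satiety" also needs a conditioned taste avoidance test.

For now, the draft can say that 1 mg/kg CNO lowered intake and RER, and that torpor-like suppression was not excluded.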